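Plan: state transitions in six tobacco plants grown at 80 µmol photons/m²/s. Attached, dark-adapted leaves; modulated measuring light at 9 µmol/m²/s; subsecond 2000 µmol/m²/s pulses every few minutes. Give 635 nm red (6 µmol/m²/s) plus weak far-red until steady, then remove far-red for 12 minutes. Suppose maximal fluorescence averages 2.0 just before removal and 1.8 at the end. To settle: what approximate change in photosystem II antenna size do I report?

I'm comparing each leaf with itself, so chlorophyll content and geometry should largely cancel over 12 minutes. Removing far-red lets the plastoquinone pool become reduced, moving the leaf towards state 2, and maximal fluorescence falls by (2.0 − 1.8)/2.0, or 10%. What else differs between those readings?

The later one follows more illumination, so I wonder about photoinhibition or energy-dependent quenching. But the continuous light totals only about 15 µmol/m²/s, against growth at 80, and a few subsecond pulses add little dose. Neither process is likely to produce much of a 10% fall under those conditions. Recovery on restoring far-red would be an easy confirmation that it isn't damage.

The measuring light also catches my eye, since at 9 µmol/m²/s it is actinic and exceeds the red. However, it is present for both readings and simply forms part of the light driving photosystem II. It would compromise a true dark minimum, which I don't use here. If the weak far-red failed to offset it fully, I would be measuring somewhat less than the full transition, but still a real change.

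Finally, photosystem I adds a nearly constant fluorescence that doesn't cancel in a ratio. If it contributes roughly 5 to 10% of the maximum, the corrected decrease is about 10.5 to 11%, which hardly matters.

I would report an approximately 10% decrease in functional photosystem II antenna size on going from state 1 to state 2 under these lights, estimated from maximal fluorescence.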